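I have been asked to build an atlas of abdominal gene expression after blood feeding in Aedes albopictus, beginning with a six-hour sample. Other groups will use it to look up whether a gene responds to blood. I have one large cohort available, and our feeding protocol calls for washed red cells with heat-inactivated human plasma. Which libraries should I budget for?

Most people would start by sequencing the protocol meal against sugar. That would mislead my users, because heating the plasma changes hundreds of genes at six hours, and some responses to an unheated meal would be missing from the atlas.

I will split one untreated plasma batch, heat half at 56°C for 30 minutes, and mix both halves with the same red cells. Each meal produces responses not detected with the other, so both deserve a column. I am budgeting for sugar, heated and unheated libraries from this cohort, with a direct comparison between meals.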